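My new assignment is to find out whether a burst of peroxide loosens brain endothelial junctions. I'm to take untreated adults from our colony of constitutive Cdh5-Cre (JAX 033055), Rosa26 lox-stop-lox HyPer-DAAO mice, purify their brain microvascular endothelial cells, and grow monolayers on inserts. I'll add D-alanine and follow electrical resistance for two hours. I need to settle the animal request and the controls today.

Do I need to request a second Cre line? This one turns the transgene on in the great majority of nodose and lumbar dorsal root neurons. If I were dosing live mice and measuring leakage that sensory nerves could affect, I'd want the allele crossed to Tie2-Cre before crediting the endothelium.

But my inserts will hold purified endothelial cells, and activation only starts when I pipette in the substrate. The donors won't have had any D-alanine. That leaves sensory neurons no route to the resistance trace, either during the assay or through earlier treatment.

So I just need the normal barrier controls. I'll check endothelial identity, wait for a stable baseline and keep the temperature steady. I'll run L-alanine inserts and Cre-negative monolayers given D-alanine. For each reading, I'll subtract the blank insert's resistance, multiply by membrane area and compare with the starting value. A fall specific to the activated cells can be read as endothelial. I'll request animals from the current colony only.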